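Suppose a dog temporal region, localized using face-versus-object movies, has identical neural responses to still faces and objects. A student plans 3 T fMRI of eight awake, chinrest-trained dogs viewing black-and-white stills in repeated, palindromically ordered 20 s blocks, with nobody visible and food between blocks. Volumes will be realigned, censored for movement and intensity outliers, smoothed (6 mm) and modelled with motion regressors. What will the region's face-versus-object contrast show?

BOLD fMRI follows the changes in blood oxygenation that accompany local neural activity. A block contrast subtracts the fitted response to one condition from that to another, so anything the two evoke equally cancels. Within one region, identical neural responses pass through the same vasculature and should give the same BOLD response.

A systematic difference would therefore need something non-neural that tracks stimulus category. In awake dogs, the main candidate is movement, especially licking and swallowing after food. Here, however, feeding occurs between blocks of both kinds, so its after-effects should fall about equally on faces and objects. Nobody is visible to cue the dogs, and the chinrest, censoring and motion regressors further limit movement effects. Palindromic ordering gives both categories the same average position in time, balancing linear drift. What remains should mainly add noise. Smoothing could mix in signal from adjacent tissue, but nothing given suggests a neighbour that distinguishes these stills.

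The movie localizer does not build in a difference either. It uses separate data, and a preference for moving faces can depend on dynamic features that stills lack.

The face-versus-object contrast should therefore be approximately zero, with individual dogs scattered on either side and no reliable group effect. Both categories may still activate the region relative to baseline.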